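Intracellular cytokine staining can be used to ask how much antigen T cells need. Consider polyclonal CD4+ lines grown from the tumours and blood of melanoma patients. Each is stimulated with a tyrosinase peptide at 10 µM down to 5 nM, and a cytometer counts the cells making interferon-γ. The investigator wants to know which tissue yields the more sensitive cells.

A mixed line's half-maximal concentration (EC50) describes its majority. A few high-avidity clones can leave that value almost unchanged while adding a shallow tail at low doses. Therefore, continue the dilutions to about 10 pM, acquiring enough events to detect a few percent of the maximal response. Compare tissues by the lowest concentration at which the cytokine-positive fraction remains at least twice the unstimulated fraction. Larger responses stay detectable further down regardless of avidity, so confirm that backgrounds are similar and that any tail survives dividing each curve by its own maximum.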